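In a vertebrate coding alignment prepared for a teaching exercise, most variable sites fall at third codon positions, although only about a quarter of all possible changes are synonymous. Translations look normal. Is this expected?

Yes, this is exactly what you should expect. The one quarter figure describes the mutations that could occur, whereas an alignment shows those that survived. Purifying selection removes most amino acid changes, while synonymous changes largely persist, and these are concentrated at third positions. About 70% of possible third-position changes are synonymous, compared with roughly 4% at first positions and none at second positions. Transitions are also more frequent than transversions, and at third positions they are nearly always silent.

With normal translations, the alignment is ready to use, and the apparent puzzle makes a good exercise:

1. Have students count variable sites at each codon position, for example in MEGA. The usual order is third, then first, then second.
2. Ask them to predict the nonsynonymous to synonymous ratio without selection, which is about three to one, and compare it with the observed counts.
3. Let them calculate dN/dS with the Nei-Gojobori method, which adjusts for those unequal opportunities. Values around 0.05 to 0.3 are typical of vertebrate nuclear genes.

For a quick illustration of constraint, suppose they find equal numbers of synonymous and nonsynonymous changes. That already implies a dN/dS near one third. Choose fairly close species for the calculation, such as mouse and rat, because third positions saturate over deep vertebrate divergences.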